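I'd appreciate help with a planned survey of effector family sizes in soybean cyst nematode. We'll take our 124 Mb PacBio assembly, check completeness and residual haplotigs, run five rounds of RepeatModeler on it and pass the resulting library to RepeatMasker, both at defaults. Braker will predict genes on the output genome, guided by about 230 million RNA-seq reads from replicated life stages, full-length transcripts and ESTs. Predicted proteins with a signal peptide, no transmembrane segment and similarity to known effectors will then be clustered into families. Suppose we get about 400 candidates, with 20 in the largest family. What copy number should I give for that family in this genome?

RepeatModeler finds sequences because they are repeated, so large, recently duplicated effector families can enter its library alongside transposons. RepeatMasker's default replaces matches with Ns, and Braker cannot predict genes there, however good the transcript evidence. Losses would fall hardest on the families you want to count, and a completeness check based on single-copy genes won't reveal them.

Remove non-transposon gene families from the library, soft-mask and predict again. Also search the unmasked assembly with effector proteins and transcripts, checking for intact, distinct loci.

Don't give 20 as the copy number yet. Report "20 annotated members, possibly a substantial undercount", since even the identity of the largest family could change.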